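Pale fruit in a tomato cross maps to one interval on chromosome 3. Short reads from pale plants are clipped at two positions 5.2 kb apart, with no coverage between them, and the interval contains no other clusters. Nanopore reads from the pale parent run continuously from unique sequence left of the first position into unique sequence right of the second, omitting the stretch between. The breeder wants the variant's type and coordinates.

An aligner clips a read where its match to the reference ends. Reads crossing a true junction therefore clip at one base. So do reads from sequence the reference lacks, when they land on a short repeat at an intact site. It follows that clipping alone cannot fix a location, whereas a continuous read anchored uniquely on both sides can.

The nanopore reads supply exactly that, and they account for both clusters. Take the clipped positions as breakpoints, and report a 5.2 kb deletion from the first missing base to the last.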